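A plant geneticist would naturally take the commonest PCR clone to be the commonest transcript. Yet duplicated first exons can yield transcripts that amplify unequally, probably because their untranslated leaders differ. The minor form then leads in every repeat, while another primer can reverse the result. In general, repeating a selective measurement repeats its preferences.

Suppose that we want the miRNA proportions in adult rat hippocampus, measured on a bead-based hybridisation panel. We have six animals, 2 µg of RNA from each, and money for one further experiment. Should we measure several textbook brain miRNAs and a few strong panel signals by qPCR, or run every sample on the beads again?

The proportions rest on one way of recognising sequences, so an underdetected member would swell everyone else's fraction on both runs.

- The primer corresponds to the bead probes.
- The majority clone corresponds to the brightest bead.
- The disfavoured transcript corresponds to any abundant miRNA that registers poorly.
- The second primer corresponds to qPCR, which must be aimed at a named target.

That last difference means biological expectation must guide the choice. The nCounter human v1 assay can, for unknown reasons, miss miR-124 when qRT-PCR indicates that it dominates induced neurons. Whether these beads have such a gap needs testing.

Choose qPCR, including miR-124 and at least two anchors measured well on both platforms. Estimate miR-124 as anchor signal × 2^(anchor Cq − miR-124 Cq), averaging across anchors. If the beads report far less, test them with synthetic miR-124. For a missed species, insert the labelled estimate and recompute every proportion.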